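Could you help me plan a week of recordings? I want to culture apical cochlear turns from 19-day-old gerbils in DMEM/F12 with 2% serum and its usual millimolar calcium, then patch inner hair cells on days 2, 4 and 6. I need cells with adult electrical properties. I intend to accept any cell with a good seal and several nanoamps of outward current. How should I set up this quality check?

Your check would pass regressed cells. In that medium they stay recordable and keep a large slow current, but lose fast BK current by about day 5. Measure BK near −25 mV, 1.0 ms into the step. Also hyperpolarise from −64 mV, since limited evidence suggests the immature inward rectifier I_K1 can return. Millimolar calcium suppresses the resting transducer current that helps maintain BK, so buffer to about 40 µM to retain BK longer. Include acute tissue and equally old untreated cultures, and accept only culture days on which both currents match the acute cells.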